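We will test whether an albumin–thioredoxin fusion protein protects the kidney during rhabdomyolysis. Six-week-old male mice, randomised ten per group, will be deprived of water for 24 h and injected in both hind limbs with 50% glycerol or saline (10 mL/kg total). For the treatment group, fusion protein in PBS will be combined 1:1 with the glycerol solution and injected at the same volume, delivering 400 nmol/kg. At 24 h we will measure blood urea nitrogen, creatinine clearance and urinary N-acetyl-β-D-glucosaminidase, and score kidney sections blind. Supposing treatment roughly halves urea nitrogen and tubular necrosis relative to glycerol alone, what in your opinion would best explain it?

The best explanation is that the treated mice received half as much glycerol. Mixing 50% glycerol 1:1 with protein in PBS gives 25% glycerol, so at the same 10 mL/kg they get 2.5 mL/kg of glycerol, against 5 mL/kg in the injured controls.

Glycerol damages muscle in a strongly dose-dependent way, and the resulting myoglobin release and fluid loss into the limbs drive the kidney injury. Halving the dose could easily halve urea nitrogen and necrosis, or reduce them further, even if the protein were inert. Randomisation and blind scoring cannot correct this, and creatinine clearance and the urinary enzyme would also improve after a milder insult.

Thioredoxin delivered into the same muscle might additionally limit damage there, which would again look like kidney protection. That is only a possibility, whereas the dilution is certain. The protein may well help the kidney, but this comparison cannot show it.

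Give every injured mouse the same dose of 50% glycerol, and deliver the protein or an equal volume of PBS separately, for example intravenously. Dosing after injury has begun would better reflect treatment, and an albumin-only group would help attribute any effect to thioredoxin. Measure plasma creatine kinase and myoglobin in the first few hours to compare muscle damage. Better renal outcomes despite similar muscle injury would then support protection of the kidney itself.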